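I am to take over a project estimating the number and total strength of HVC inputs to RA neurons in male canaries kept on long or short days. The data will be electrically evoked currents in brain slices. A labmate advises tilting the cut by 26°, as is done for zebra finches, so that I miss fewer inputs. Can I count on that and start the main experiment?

No, it is only the first angle to try. In male zebra finches, it may give larger maximal currents than a straight parasagittal cut, but even there the advantage has no number attached. It might spare more axons or just put more within the electrodes' reach. For canaries, I need my own comparison.

1. I'll start with a few males matched for age and day length, so neither gets mistaken for an effect of the cut.
2. I'll split each brain at the midline, cut one half straight, and glue the other dorsal side down to a 26° ramp. Side and cutting order will alternate.
3. From each set of 300 µm slices, I'll pick the one with the most RA and HVC fibers.
4. I'll hold cells at −70 mV in 50 µM picrotoxin, with 4 mM calcium and 4 mM magnesium to reduce excitability.
5. I'll stimulate about 1 mm dorsal to RA, searching the same way every time for the most effective electrode pair. Only smoothly rising currents will count, since those indicate direct input.
6. For single-fiber currents, I'll use consistently sized successes at intensities giving 25–75% failures. I'll call a current maximal once a stimulus more than three times stronger adds nothing. I need both measures in several cells per slice.
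7. To count inputs, I'll divide each maximum by the mean single-fiber current from birds of matching age and condition. That assumes linear summation and gives a lower bound with either cut, since unstimulated fibers go uncounted.

If the tilted halves consistently show larger maxima and similar single-fiber currents, I'll tilt for both day lengths. If not, I'll check the direction of the tilt and repeat if it was wrong. If a correctly oriented tilt still offers nothing, I'll cut both groups straight.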